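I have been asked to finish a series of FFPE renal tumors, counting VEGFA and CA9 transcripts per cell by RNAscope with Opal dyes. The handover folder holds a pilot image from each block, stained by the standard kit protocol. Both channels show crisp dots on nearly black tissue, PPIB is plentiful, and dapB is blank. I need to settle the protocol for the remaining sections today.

These dots arise when HRP deposits dye around amplification trees built on probes bound to RNA, and they are countable when they outshine the tissue. If autofluorescence were hiding them, I would add an alkaline peroxide photobleach between AMP3 and the first HRP reagent, since doing it before hybridization weakens staining. However, every block already gives distinct dots on a dark field, and the controls behave. A bleach has nothing to fix here. I will stain the rest by the standard protocol and keep the pilot's imaging settings.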